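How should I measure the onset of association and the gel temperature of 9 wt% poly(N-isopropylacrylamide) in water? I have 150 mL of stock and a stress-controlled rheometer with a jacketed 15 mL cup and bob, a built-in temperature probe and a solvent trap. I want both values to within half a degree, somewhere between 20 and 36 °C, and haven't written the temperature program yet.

Best answer: Your probe reports its own temperature, which you'll be assigning to a sizeable volume of liquid. Whenever a system is heated continuously, its parts run behind by different amounts, and the gaps widen with speed. People usually assume that the sample comes last, but the probe can.

If your jacket warms the solution ahead of the probe, association will be logged too cold. A 30-second difference at 2 °C/min would be twice your tolerance. Low readings on fast ramps can occur in these fixtures, although that explanation is unproven and experience varies between labs. Find out what yours does.

Run 0.2, 0.5, 1 and 2 °C/min at 5 rad/s, using a new portion each time. Plot the temperature of the G′ upturn against rate, and accept only the flat stretch at the slow end. If there isn't one, go slower. Check any offset with a thermocouple in the solution.

That gives you a pre-gel onset, which can precede both gelation and clouding. For the gel temperature, run isothermal frequency sweeps in small steps above it, and find where tan δ is independent of frequency.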